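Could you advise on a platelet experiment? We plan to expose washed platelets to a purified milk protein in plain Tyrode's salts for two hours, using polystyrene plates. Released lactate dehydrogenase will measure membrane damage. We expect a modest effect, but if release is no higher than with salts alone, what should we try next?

I would examine the reference, since being left in it may itself be stressful. When a control shares the treatment's effect, the contrast shrinks. In fly larvae, an inactive nerve-silencing protein can itself weaken behaviour, possibly through toxicity, making true silencing look less severe.

Washed red cells can lyse in protein-free buffer and be protected by added protein, probably through surface coating. I suspect that platelets could do likewise, letting your protein's protection conceal its damage.

Before raising the dose, add bovine serum albumin controls at matching molarity in the same salts, plus time-zero and fully lysed samples. If salts alone release more enzyme than albumin does, use albumin as zero. Until you have checked, don't interpret "same as buffer" as "no damage".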